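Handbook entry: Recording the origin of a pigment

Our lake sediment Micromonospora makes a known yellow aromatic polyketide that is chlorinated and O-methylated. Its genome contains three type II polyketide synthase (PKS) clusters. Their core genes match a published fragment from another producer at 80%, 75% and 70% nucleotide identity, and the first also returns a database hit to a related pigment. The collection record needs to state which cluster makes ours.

1. Use the scores only to shortlist. Core genes reflect ancestry more than product, so the producer can trail on every gene and lack the hit to a related pigment.

2. Search the whole genome by tblastn with characterized halogenases and O-methyltransferases. Favor complete, neighboring genes, since stray hits are common.

3. If they accompany a complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein), provisionally assign the whole pigment there, whatever its rank. Do not retain the top scorer as backbone supplier, because cooperation needs a missing function or experimental support. If nothing distinguishes the candidates, record "unresolved."

4. Compare all three clusters' transcripts in yellow and unpigmented cultures, because the producer should track the color.

5. Disrupt that cluster's ketosynthase and complement it. Pigment should vanish and return. This check matters because support for the approach is thin and results vary between laboratories.

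6. Test sufficiency in another host, with and without an activator, since even a complete cluster can stay silent.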